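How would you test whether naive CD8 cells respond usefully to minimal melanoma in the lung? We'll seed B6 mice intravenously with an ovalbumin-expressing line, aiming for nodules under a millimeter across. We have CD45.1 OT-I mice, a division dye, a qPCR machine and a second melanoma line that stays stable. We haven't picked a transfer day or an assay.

Best answer. The easiest way to catch something while it is small is to look just after introducing it. Unfortunately, that is also when the delivery has its greatest chance of influencing the result. Transfer on day 1 and you'll probably be measuring help from dying injected cells, then concluding that minimal tumors prime well.

Once established, small nodules can behave quite differently. There is enough antigen to switch on naive CD8 cells in the draining node, but most never gain IFNγ production. The tumor needn't enter the node or keep growing for this to happen. The evidence is narrow and other labs get mixed results, so build the check into your design.

Use both lines, transferring on days 1, 7 and 14, and include mice without tumor. Day 1 is your positive control. Stain CD69 24 hours after transfer. In parallel animals, read dye dilution and IFNγ at five days, following five hours of peptide restimulation. Test nodes for a tumor transcript at transfer and harvest, setting the threshold with unchallenged nodes and the sensitivity with spikes of 1 to 1,000 tumor cells.

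If donors raise CD69 and divide but make little IFNγ, check IL-4, IL-5, IL-9, IL-10 and IL-17 to exclude another fate before calling their differentiation incomplete.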